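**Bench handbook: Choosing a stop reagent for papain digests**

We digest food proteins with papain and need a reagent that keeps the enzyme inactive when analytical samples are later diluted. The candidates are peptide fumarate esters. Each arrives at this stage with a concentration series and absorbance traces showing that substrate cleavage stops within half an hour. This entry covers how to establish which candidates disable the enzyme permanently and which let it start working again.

1. **Schedule both a 1-hour and a 12-hour preincubation.** This choice matters most. Mild Michael acceptors may occupy the active site hours before they attach permanently. The absorbance traces count both states as inhibited, so even five half-lives taken from them may be too short.

2. **Use excess candidate, such as 500 nM with 100 nM activated papain.** Test every analogue, since compounds sharing a reactive group can need very different times.

3. **Age a solvent control alongside each set.** Papain can lose activity on standing, and a fresh control would credit that loss to the candidate. Carry known reversible and irreversible inhibitors through both durations too.

4. **Dilute 100-fold into substrate at about five times Km.** Dilution and competition discourage released inhibitor from rebinding.

5. **Measure the final rate, because activity may return gradually.** For bending traces, fit product against time with P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here vᵢ and vₛ are the starting and final rates, and k is the rate constant for recovery. Calculate R = vₛ/v(control).

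6. **Classify from both durations together.** Early recovery alone settles nothing. Record "reversible over the period tested" when R stays substantial and steady, "irreversible on this timescale" when both values are negligible, and "provisionally slow irreversible" when R heads towards zero.

7. **Extend any unfinished decline.** If loss is first order, plotting ln R against preincubation time shows roughly when to sample next.

8. **Verify apparent permanence.** Tight reversible binding can also give little recovery. Look for traces that steepen, then remove free compound and test whether an adduct withstands high collision energy in native mass spectrometry.

9. **Record the enzyme and contact time.** A reagent that needs all night will not permanently stop a digest in minutes. Twelve hours is only a starting point, requires stable materials and may not transfer to another protease.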